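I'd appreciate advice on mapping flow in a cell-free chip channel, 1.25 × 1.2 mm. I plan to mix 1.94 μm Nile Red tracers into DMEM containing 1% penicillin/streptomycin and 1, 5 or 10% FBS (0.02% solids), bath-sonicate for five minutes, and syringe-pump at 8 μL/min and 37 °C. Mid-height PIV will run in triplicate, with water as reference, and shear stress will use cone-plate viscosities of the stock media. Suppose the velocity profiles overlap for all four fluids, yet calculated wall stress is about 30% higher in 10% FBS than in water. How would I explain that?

Let's separate what we measure from what we calculate. PIV responds to tracer displacement, and the syringe pump fixes the flow rate. With 8 μL/min through 1.5 mm², mean velocity is about 0.09 mm/s and the Reynolds number is roughly 0.1. In this laminar flow, geometry and flow rate set the profile for any Newtonian fluid. A more viscous fluid simply needs more pressure, so we would see overlapping profiles whether or not the viscosities differed.

Could the tracers be hiding a difference? Assuming polystyrene, they settle at roughly 0.1 μm/s and follow the flow almost instantly. At 0.02% solids, they also add negligible viscosity, so using stock media values is reasonable. Strong shear thinning would flatten the profile, and the overlap argues against that.

Wall stress is viscosity times wall shear rate. Our shear rate is roughly 0.6 per second in every fluid, so the whole 30% comes from the viscosity we enter. That makes the rheometer value worth considering, because serum proteins can form a film at the sample's exposed rim and add torque. At very low shear, this can inflate readings severalfold, which we aren't seeing. Salts and protein do make medium more viscous than water, although 30% is on the high side for their concentrations, and a smaller surface contribution could be included. That would affect the size of the increase without changing why the profiles overlap.

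We would explain the result as the same velocity gradient multiplied by a higher measured viscosity. At 37 °C, water at about 0.69 mPa·s gives roughly 0.4 mPa, while medium at about 0.90 mPa·s gives roughly 0.55 mPa. The two observations are fully consistent. Use viscosities from the rheometer's flat, adequate-torque range at 37 °C, and attribute the 30% to that measurement, since PIV does not independently confirm it.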